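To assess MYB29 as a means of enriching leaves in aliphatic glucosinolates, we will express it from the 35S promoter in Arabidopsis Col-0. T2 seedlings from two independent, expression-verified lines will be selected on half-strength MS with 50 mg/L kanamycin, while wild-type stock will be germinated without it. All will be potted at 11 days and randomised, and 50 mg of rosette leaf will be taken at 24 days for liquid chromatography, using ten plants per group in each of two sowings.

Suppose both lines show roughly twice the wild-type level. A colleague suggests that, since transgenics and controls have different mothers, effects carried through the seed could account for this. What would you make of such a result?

I'll start with the seed, since the mother does load it with glucosinolates, and an overexpressing mother might load more. An Arabidopsis seed weighs roughly 20 µg and contains roughly 1–2 nmol. After germination, that store can be broken down, lost to the medium, left in the roots and cotyledons, or moved into new leaves. A 50 mg leaf sample normally contains roughly 50–100 nmol of aliphatic glucosinolates, so doubling requires about that much again. Even a severalfold richer seed, with its entire store reaching the sampled leaf, falls well short. Nearly everything measured must have been made by the plant itself.

Could the mother instead influence synthesis, through seed size or an inherited stress state? That might shift early vigour, but a lasting twofold effect at 24 days, in the same direction in two independent lines, is much less likely than the action of an expressed regulator of this very pathway.

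Next I follow the seedlings through the plates, where only the transgenics meet kanamycin. They inactivate it, though a slight growth check is possible. They then spend 13 days in soil, during which most of the harvested tissue forms, so I would expect any residual effect to be far below twofold unless they are visibly stunted. From harvest onwards, losses to myrosinase or incomplete extraction should be proportionally similar across groups handled alike.

I would read the result as MYB29 overexpression roughly doubling leaf aliphatic glucosinolates under these conditions. Seed carryover cannot supply the difference, and an indirect maternal effect is an unlikely explanation. Genotyped null siblings grown alongside carriers without selection would test it directly, but I would not hold up the conclusion for them.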